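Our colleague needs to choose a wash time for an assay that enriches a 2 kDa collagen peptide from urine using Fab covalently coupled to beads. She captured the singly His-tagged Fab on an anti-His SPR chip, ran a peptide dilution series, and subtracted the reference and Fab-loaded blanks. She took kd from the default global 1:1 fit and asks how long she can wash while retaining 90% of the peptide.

Ignoring rebinding, the limit is t = −ln(0.9)/kd, or about 0.105/kd, so an inflated kd would needlessly shorten her wash.

She should reopen the curves and check whether higher concentrations bring association downturns or increasingly negative tails. Without those signs, her fit can stand. With them, and with no binding to the reference, the peptide may be triggering Fab release. Buffer blanks cannot reproduce this, and each 1% of Fab lost removes roughly 25% of the full peptide response. A model that must decay to zero reads that drop as faster dissociation.

In that case, she should fit dissociation alone to R = A × exp(−kd × t) + offset, starting the clock when injection stops and leaving the offset unrestricted. That kd sets the wash.

As a cross-check, she should fit association, cut before any downturn, to R = Req × (1 − exp(−kobs × t)). Plotting kobs against concentration should give a line with an intercept near kd. The correction has not been independently verified, so she should also confirm recovery on the beads.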